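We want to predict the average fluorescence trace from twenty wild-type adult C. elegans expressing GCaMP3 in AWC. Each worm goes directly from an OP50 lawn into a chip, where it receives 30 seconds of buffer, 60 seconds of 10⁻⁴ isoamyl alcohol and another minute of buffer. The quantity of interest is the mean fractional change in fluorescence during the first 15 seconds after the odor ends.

The natural first attempt is to borrow the familiar AWC trace and shrink it a little for fed worms. To see why this fails, write each recording as

F(t) = F₀[1 + g·r(t)] + ε(t),

where F₀ is baseline fluorescence, r(t) is the fractional response of starved animals, g describes feeding state and ε is zero-mean noise. Then

ΔF/F₀ = (F − F₀)/F₀ = g·r(t) + ε(t)/F₀.

Averaging leaves approximately g·r(t). Modest scaling assumes that g remains substantial, but feeding can effectively shut the response off. For adults straight from food, take g ≈ 0 and **predict a mean near zero**. Individual maxima will still be positive because of ε, so compare them with buffer-only switches.

This value of g is empirical, and laboratories do not all agree. Check it using separate groups of at least ten worms at 0, 15, 30, 60 and 120 minutes off food, including chip time. To record the familiar rise, hold subsequent animals on food-free plates and use the shortest total interval that worked reliably.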